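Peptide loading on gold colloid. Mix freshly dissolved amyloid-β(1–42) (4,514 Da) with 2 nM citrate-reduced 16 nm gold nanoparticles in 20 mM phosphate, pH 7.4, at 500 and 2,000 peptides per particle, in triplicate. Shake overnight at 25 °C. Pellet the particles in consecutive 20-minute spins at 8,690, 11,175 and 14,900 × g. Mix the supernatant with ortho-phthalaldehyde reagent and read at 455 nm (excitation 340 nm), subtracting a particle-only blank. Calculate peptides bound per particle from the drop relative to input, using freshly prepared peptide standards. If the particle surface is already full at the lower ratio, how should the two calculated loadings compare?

At 2 nM particles, the two ratios correspond to 1 and 4 µM peptide. A 16 nm sphere has about 800 nm² of surface, so at roughly 2–4 nm² per peptide it holds 200–400 molecules, or 0.4–0.8 µM in total. With the surface full, about 0.2–0.6 µM should remain free at the lower ratio and more than 3 µM at the higher. Equal calculated loadings require all of that excess to stay in the supernatant.

Amyloid-β(1–42) is unlikely to do so. Its solubility at neutral pH is roughly a tenth of a micromolar or less, and at a few micromolar it typically aggregates within hours when shaken. An overnight incubation allows ample time, and the particle surfaces may help nucleation. An hour of spins sufficient to pellet the gold will also bring down fibril clumps and aggregates attached to particles. Aggregates that remain suspended may react less fully with ortho-phthalaldehyde than the fresh standards do. Both effects are counted as binding, and the particle-only blank reveals neither.

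The calculation is very sensitive to this loss. Every 0.2 µM that disappears adds 100 apparent peptides per particle. For a true capacity of 300, losing half the excess would give 400 at the lower ratio and 1,150 at the higher. Adsorption to tube walls adds error in the same direction, though probably less than aggregation at 4 µM.

The calculated loading should therefore be substantially higher at 2,000 peptides per particle, plausibly by threefold to fourfold if most of the excess aggregates, even though the true surface coverage is the same. This could be mistaken for unsaturated binding or multilayers. Peptide-only samples at both concentrations should be shaken and spun identically, with thioflavin T used to check for fibrils. Because gold can alter aggregation, subtracting those losses is only approximate, and a short, unshaken incubation with freshly isolated monomer would give a better estimate of loading.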